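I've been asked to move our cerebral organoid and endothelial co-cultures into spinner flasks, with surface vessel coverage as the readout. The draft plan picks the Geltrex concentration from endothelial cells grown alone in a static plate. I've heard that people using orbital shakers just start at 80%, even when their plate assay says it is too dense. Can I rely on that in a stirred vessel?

If I follow the plate, I'll end up near 40%, where the cells network densely, and reject 80%, where they hardly connect. Yet cerebral organoids do develop surface networks at 80%. Even 60% droplets, despite generally better branching, break easily during collection and shaking, so the draft steers me toward fragile cultures.

I can trust 80% as a working compromise on a shaker. An impeller loads the droplets differently, though, and I can't assume that they will hold up equally well in my flasks. Going denser has its own price, since 95% gives wider, sparser, discontinuous vessels.

I'll put about ten organoids in 60% gel and ten in 80%, each with 50,000 endothelial cells in a 25 µL droplet. Another group will get 80% gel and the same medium without added cells, to show what our line makes unaided. I'll count breakages at collection and throughout stirring, then stain for CD31 on day 40. I'll build the plan around 80% and adopt 60% only if it survives the flasks and yields better networks.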